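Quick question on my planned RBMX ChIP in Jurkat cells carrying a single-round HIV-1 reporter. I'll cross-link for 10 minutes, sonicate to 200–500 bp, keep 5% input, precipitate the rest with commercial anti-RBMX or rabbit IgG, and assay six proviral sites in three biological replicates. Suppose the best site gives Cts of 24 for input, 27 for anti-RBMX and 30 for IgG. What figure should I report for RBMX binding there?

On its face, that's about 0.66% of input. The IP is three cycles behind the input, so it holds an eighth as much target, and it came from 19 times as much chromatin, giving 100 ÷ (8 × 19). IgG is another three cycles back, at about 0.08%. That assumes near-doubling per cycle and matched elution and template volumes.

Could that signal be something other than RBMX? General sticking to beads or rabbit antibody would appear in the IgG too, and it amounts to only an eighth of your signal. IgG wouldn't reveal cross-reactivity with another chromatin protein, but that protein would have to be both efficiently precipitated and present at this site. Nothing you describe points that way, and this is an ordinary recovery for a chromatin-associated factor, at comfortably measurable Cts.

So the straightforward figure holds. Report anti-RBMX recovery of about 0.66% of input against 0.08% for IgG, an eightfold enrichment, calculating each biological replicate separately and showing the mean and spread alongside the other five sites.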